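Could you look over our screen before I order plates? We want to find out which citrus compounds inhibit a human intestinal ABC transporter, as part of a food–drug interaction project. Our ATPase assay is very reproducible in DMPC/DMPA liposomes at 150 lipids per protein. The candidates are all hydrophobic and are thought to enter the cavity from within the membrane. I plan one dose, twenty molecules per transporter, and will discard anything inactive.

Validate the lipids first, or you could discard real inhibitors. Twenty equivalents may barely register in DMPC/DMPA, which can raise the effective dose around thirtyfold, perhaps by hindering entry into the bilayer. That figure has a narrow basis and may not hold for your protein.

Make a second batch at 150:1 with lipids resembling the intestinal cell membrane. In both batches, titrate several candidates and a known membrane-entering inhibitor from 1 to at least 300 equivalents. Hold preincubation at one hour at room temperature, and normalize to each batch's solvent wells.

Avoid simply screening at the highest dose. With R compounds per protein, membrane mole fraction can reach R/(R + 150), or 67% at 300, where aggregation or bilayer damage could create false hits.

If sensitivity differs, request proton magic-angle-spinning NOESY on protein-free vesicles in heavy water, with one compound per five lipids and 50–400 ms mixing. Weaker compound–chain peaks suggest poorer penetration, although mobility matters too.

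Then screen in the mixture that retains basal turnover and shows inhibition at low doses.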